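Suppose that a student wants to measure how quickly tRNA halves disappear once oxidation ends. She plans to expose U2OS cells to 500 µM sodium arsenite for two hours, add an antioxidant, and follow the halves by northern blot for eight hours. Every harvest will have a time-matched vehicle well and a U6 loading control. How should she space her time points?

Drift in the cultures over eight hours is an obvious concern, but the matched wells cover it. The schedule rests on a less visible assumption, that the stop signal cancels whatever the starting treatment did. When an agent has several actions, cancelling one may leave the relevant process running.

Arsenite releases RNases from their inhibitor RNH1, and can do so despite the antioxidant N-acetylcysteine (NAC). Cutting could therefore continue past her time zero, and she would mistake continuing production for slow decay, however closely she sampled.

She should induce with 100 µM menadione for two hours, since NAC prevents its effect. Menadione also gives a stronger starting signal, because it both releases the RNases and oxidatively inhibits RTCB, a ligase that probably repairs the cuts. Arsenite does only the former, and peroxide only the latter.

Findings differ among laboratories, so her first blot should compare vehicle and menadione, each with and without 5 mM NAC. As NAC can react with menadione, she should confirm rescue with a non-thiol antioxidant. If both work, she can wash out the menadione, add antioxidant, and use a pilot at doubling intervals to set the final spacing.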